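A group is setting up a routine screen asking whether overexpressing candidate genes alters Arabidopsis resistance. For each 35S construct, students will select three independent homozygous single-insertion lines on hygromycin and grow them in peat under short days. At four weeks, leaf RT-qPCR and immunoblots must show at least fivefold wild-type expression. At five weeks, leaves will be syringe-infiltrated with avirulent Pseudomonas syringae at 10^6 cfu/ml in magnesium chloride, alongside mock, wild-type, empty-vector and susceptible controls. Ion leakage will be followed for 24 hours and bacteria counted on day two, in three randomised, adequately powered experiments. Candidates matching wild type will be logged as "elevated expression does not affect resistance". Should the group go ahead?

The entry we need to be able to trust is the negative one, so let's ask how a gene that matters could end up matching wild type. Insertion effects are unlikely to mislead us across three independent lines, and the empty vector covers the selection marker. A failed infection would show in the susceptible control.

The dose deserves a look. An inoculum of 10^6 cfu/ml suits day-two counts, but it is low for ion leakage, which usually calls for roughly ten to a hundred times more. Still, we would see that weakness as poor separation between infected wild type and mock, and the counts would remain informative.

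What we would not see is whether expression is still elevated when resistance is decided. We qualify the lines in uninfected leaves at four weeks, then test infected leaves at five. Silencing could develop in between, though probably not in all three lines. More seriously, avirulent bacteria strongly induce many defence genes and alter translation and protein turnover. Suppose a line has five units of product against one in wild type, and infection raises the native contribution to thirty. We are then comparing about thirty-four with thirty. Nor is 35S output guaranteed to hold steady during this response, though labs' results differ on whether it falls, holds or rises. All three lines could lose their advantage together while every control behaved properly. Since resistance candidates are often infection-inducible, this is a realistic risk.

I would go ahead with one addition. Before logging a negative, we should repeat the RT-qPCR and immunoblot on infected and mock leaves from the five-week plants, comparing each line with equally treated wild type at roughly six and 24 hours. If the excess persists, the entry stands for this challenge, and if it disappears, we record the candidate as inconclusive. I am fairly confident the gap matters, though I cannot say how many candidates it will affect.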